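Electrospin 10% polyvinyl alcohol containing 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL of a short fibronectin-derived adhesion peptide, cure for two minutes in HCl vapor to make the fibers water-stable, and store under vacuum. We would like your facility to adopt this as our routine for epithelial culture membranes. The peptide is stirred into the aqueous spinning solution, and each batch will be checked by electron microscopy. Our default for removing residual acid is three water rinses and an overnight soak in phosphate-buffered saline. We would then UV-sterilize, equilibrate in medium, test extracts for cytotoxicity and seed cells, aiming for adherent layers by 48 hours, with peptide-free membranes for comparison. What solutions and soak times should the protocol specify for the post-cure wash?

The wash must remove HCl and unreacted glutaraldehyde while leaving enough peptide to support adhesion. Acid leaves thin, hydrated fibers quickly, and overnight PBS followed by medium should neutralize both the remainder and the small amount of poly(acrylic acid). Free glutaraldehyde also diffuses out, and the extract test checks for toxic carryover.

The same route is open to the peptide unless something anchors it. Glutaraldehyde can react with peptide amines, but under HCl these are protonated, and the cure favors acetal formation with the vastly more abundant PVA hydroxyls. Any simple imines formed beforehand can hydrolyze. Electrostatic binding to poly(acrylic acid) is also unreliable at physiological salt concentration. Water-stable fibers therefore do not imply bound peptide.

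Physical trapping offers little assurance for a short peptide in swollen PVA. Even with diffusion slowed ten-thousandfold to about 10⁻¹⁴ m²/s, escape from a fiber of 200 nm radius takes seconds. Retention has not been measured, but substantial loss is expected, and a shorter wash would merely postpone it until equilibration in medium.

The peptide and peptide-free membranes could thus be nearly identical at seeding. Both could pass microscopy and cytotoxicity testing, and similar attachment could be misread as an ineffective peptide. Since no soak time reliably removes acid while retaining unbound peptide, the peptide should be attached covalently after washing, using the poly(acrylic acid) carboxyl groups.

The protocol should therefore omit peptide from the spinning solution and specify three 5-minute water rinses, then 12–16 hours in PBS at pH 7.4. As starting conditions for coupling, activate for 20 minutes with 20 mM EDC and 10 mM sulfo-NHS in MES at pH 5.5, rinse briefly, and incubate for two hours in PBS with 100 µg/mL peptide bearing a free amine. Finish with three 10-minute PBS washes and an overnight soak, treating controls identically without peptide. Adopt this as the routine only after one batch shows retained peptide following UV and medium equilibration, and better 48-hour attachment than its controls.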